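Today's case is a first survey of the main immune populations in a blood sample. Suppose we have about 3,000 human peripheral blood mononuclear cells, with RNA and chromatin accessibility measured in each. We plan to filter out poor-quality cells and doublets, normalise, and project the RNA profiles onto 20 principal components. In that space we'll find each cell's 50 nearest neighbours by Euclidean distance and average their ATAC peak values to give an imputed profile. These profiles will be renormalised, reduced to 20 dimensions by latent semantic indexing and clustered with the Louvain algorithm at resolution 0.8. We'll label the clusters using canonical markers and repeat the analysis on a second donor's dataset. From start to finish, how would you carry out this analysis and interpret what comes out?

Let's ask what each step does besides its job. Filtering can remove low-RNA lymphocytes or mistake large monocytes for doublets, so we inspect what we discard. Averaging reduces noise but also blends cells. Would 50 neighbours blur our populations? Among 3,000 cells, the main lineages each have roughly 150 to over 1,000 members and very different RNA profiles, so neighbours will mostly share a lineage. Only groups near or below 50 cells, such as dendritic cells, are vulnerable.

Averaging also stamps RNA structure onto ATAC. That prevents us claiming independent chromatin confirmation, but hardly affects a population survey.

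So we proceed as planned. We filter on counts, mitochondrial fraction, TSS enrichment and doublet scores, depth-normalise and log-transform RNA, and take 20 components from variable genes. We average ATAC, apply TF-IDF and LSI, drop any depth-dominated component, and cluster at 0.8. We label T cells by CD3D, subdividing with IL7R, CCR7 and CD8A, B cells by MS4A1, NK cells by GNLY without CD3D, and monocytes by LYZ with CD14 or FCGR3A. We should recover these main populations in both donors, with differing proportions and softer T-cell subset boundaries, and report them as RNA-guided clusters.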